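A nuclear dot can glow green with a tagged protein while an antibody to that very protein leaves it unmarked. The antibody works elsewhere in the cell, but inside the dot its site is possibly masked or out of reach.

Nuclear HIV capsids also stain poorly, and there the reason is known: a host protein covers them, and staining returns with adequate unmasking. In both, a target's circumstances determine how much of it is seen.

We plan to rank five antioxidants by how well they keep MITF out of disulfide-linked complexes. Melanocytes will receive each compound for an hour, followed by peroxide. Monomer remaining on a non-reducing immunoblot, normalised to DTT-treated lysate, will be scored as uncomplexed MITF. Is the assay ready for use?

Here too, antibody signal is compared between different states of a target, and the most heavily masked state will be the most undercounted. Oxidised monomer resembles the unmarked dot or coated capsid, although its cover is probably a reversible modification. Complexes would be overestimated, and a compound that merely preserved recognition would be credited with preventing them.

Most MITF can persist at monomer size while its band is gone. Because DTT breaks complexes as well as restoring detection, unmasking must wait until after separation. Add diagonal gels before ranking anything. Run thiol-blocked lysates unreduced, treat the lanes with 500 mM DTT at 65 °C for 15 minutes, then run a second dimension and blot. Score each compound by the proportion of MITF lying below the diagonal.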